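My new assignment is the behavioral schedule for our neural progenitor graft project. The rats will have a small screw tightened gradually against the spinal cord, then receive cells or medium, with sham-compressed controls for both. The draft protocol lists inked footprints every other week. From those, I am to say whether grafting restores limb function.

First I'll add final swimming and rotarod tests, and let performance against shams decide the motor verdict. Grafts could improve strength yet make paws tender, leaving cramped, splayed prints that I'd mistake for deterioration. In water, tender feet bear almost nothing. The rod must wait until the last week, or I may be giving physiotherapy.

I'll also schedule filament and tail flick testing before surgery and with every inking. Should grafted rats prove touchier and more capable despite uglier tracks, I'll suspect guarding and repeat the prints under non-sedating pain relief.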